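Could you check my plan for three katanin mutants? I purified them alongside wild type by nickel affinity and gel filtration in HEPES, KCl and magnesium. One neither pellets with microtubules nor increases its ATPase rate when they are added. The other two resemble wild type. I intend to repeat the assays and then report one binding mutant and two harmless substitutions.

The natural first move is to repeat them after adding ATP, but brief incubation may leave purification effects intact. Purifying without nucleotide can create an apparent defect or conceal one.

Instead, divide fresh cells for all four proteins before lysis. Purify half as before and half with 1 mM ADP in every buffer, including gel filtration. Match final assay ADP, remeasure rates and binding, and compare each mutant with identically purified wild type. Report both outcomes, trusting shared defects most. This behaviour is documented for only one enzyme, so your pairs will test whether katanin shows it.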